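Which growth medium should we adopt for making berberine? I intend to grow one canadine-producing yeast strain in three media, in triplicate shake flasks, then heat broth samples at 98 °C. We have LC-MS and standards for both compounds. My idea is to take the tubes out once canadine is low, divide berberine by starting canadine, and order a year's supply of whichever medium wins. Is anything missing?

Change both the endpoint and the calculation before you order. Most canadine is gone by 4 hours, yet 36 hours gives about four times as much berberine, so you would be ranking unfinished reactions. The material in between is probably partly oxidized. Your ratio also credits heating with any berberine the culture already contained, which can make a poor conversion look excellent.

1. Measure canadine (S0) and berberine (P0) in unheated broth from each flask, in molar units. Make sure the berberine calibration reaches the largest S0 + P0.

2. Prepare sealed replicate aliquots with equal volumes and equal air headspace, enough to use fresh tubes at each sampling time. Weigh them.

3. Heat at 98 °C, sampling at 0, 4, 12, 24, 36 and 48 hours. Budget for about 36 hours in routine work, although the exact time to a plateau is not established.

4. Cool and reweigh each tube, then measure canadine (S) and berberine (P). Correct both for water loss so that evaporation does not pass for production.

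5. Calculate net yield as (P − P0)/S0 and unaccounted material as S0 − S − (P − P0). Do this for every medium, because net yields run from about a third to about 80% in different broths.

6. Call a reaction finished when net berberine stops rising beyond replicate error between samples many hours apart. If it is still climbing at 48 hours, extend the series. Once it levels off or falls, count the remaining deficit as loss under those conditions.

7. Compare the media at their own maxima. Net yield tells you how well the heating step works, while total berberine per litre tells you how much the whole process delivers.

Order the medium that delivers the most berberine for its cost, and heat future batches for the earliest time that gave its maximum.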